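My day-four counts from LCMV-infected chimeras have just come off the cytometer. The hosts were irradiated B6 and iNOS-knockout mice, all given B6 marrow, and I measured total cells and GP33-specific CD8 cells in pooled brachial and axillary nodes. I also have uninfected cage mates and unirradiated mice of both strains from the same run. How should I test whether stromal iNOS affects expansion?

A node's specific count depends on how many precursors it traps as well as how much they divide. Irradiated iNOS knockouts may trap poorly even when intact knockouts do not, which can invert your answer. Evidence for this is limited, so use your controls.

First divide infected by uninfected geometric mean cellularity separately for each chimera type and unirradiated strain. Repeat with bystanders. If the ratios are comparable, analyze GP33 counts against the pattern in intact mice. If only knockout hosts fail to swell, leave the stromal effect undecided.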